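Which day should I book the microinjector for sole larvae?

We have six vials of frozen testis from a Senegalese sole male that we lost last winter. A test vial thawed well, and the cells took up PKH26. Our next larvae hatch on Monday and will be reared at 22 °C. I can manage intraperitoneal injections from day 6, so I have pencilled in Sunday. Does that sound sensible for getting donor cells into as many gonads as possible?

Move your booking to the onset of metamorphosis, about 10 days after hatching at 22 °C. Check the larvae daily and pick those near 5.2 mm, accepting early eye migration but avoiding settled fish. Expect roughly a quarter to carry labelled cells in the gonadal region three weeks later. Younger larvae seem attractive because their immunity is immature, but injecting on Sunday could cost you over half your positives, as could waiting until metamorphosis is ending. Evidence for the exact day is thin, so try neighbouring days if you can spare cells.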